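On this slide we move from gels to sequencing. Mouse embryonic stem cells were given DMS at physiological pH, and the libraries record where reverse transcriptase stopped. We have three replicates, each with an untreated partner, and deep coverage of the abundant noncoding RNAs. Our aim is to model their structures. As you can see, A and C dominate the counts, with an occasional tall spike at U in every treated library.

Your pipeline would discard those spikes, and an enthusiast might call them exotic folds. Both could miss pseudouridine, which reads as U and apparently reacts more readily with DMS. The evidence is limited, laboratories differ, and we cannot assume it extends to mutational readouts, so verify your candidates.

Publish reproducible U and G stops as a separate track, withholding them only from folding restraints. Check modification databases. Then take about 30 micrograms of total RNA without DMS exposure and apply the carbodiimide CMCT at 0.17 M, for 10 minutes at 37 °C, in denaturing urea-bicine-EDTA around pH 9. Precipitate it. Four hours at 37 °C in 50 mM sodium carbonate plus 2 mM EDTA, pH 10.4, leaves just pseudouridine tagged. Count stops against a control without CMCT, setting aside strong natural stops. Abundant G and U signal warns of poor reversal.

Two positives suggest exposed pseudouridine. CMCT alone suggests a hidden one. DMS alone may mean unusual surroundings. Until you have tested, say "possible pseudouridine, or local environment."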